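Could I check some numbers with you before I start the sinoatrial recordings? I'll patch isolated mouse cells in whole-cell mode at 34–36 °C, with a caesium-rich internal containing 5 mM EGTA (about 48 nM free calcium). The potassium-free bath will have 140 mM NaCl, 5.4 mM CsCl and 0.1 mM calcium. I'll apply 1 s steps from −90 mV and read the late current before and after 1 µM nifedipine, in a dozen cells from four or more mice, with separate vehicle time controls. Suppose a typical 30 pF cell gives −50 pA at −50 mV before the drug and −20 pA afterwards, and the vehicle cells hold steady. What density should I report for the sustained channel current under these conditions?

With 140 mM sodium outside, the sodium–calcium exchanger can run, and it can also give a sustained inward current at −50 mV. Could it be part of your difference current? Nifedipine at 1 µM doesn't appreciably block it, so any steady exchanger current appears in both records and subtracts out. To survive the subtraction, it would have to fall because the drug cut calcium entry and lowered calcium under the membrane.

There isn't much room for that here. At 0.1 mM, external calcium is about one-eighteenth of its usual level, so entry at −50 mV is small. The exchanger moves only one net charge per calcium ion, so a sustained 30 pA would need the equivalent of about 60 pA of calcium entry, more than your entire inward current. Meanwhile, 5 mM EGTA holds bulk calcium near 48 nM and captures most of what enters. EGTA is too slow to control calcium right at a channel mouth, but it works well over a one-second step. The steady vehicle cells also argue against rundown.

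So I'm happy with the subtraction. It gives −50 − (−20) = −30 pA, and dividing by 30 pF gives **−1.0 pA/pF at −50 mV**. Report that as the nifedipine-sensitive sustained current density in 0.1 mM external calcium. Calculate it for each cell using its own capacitance, then give the mean and spread with the numbers of cells and mice.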